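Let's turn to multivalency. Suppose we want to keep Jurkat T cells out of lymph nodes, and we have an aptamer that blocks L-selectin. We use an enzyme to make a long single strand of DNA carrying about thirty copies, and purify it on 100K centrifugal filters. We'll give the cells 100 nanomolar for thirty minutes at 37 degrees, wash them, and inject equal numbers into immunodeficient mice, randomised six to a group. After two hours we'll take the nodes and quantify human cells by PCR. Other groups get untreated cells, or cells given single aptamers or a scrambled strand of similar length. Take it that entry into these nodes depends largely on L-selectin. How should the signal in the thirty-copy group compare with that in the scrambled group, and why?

We are counting cells that arrive, and a dead or damaged cell would fail to arrive just as a blocked one would. Could the polymer simply be toxic? Thirty minutes with 100 nanomolar filter-purified DNA, followed by a wash, is a mild exposure, and without a transfection agent little reaches the cytoplasm. Any general harm from long DNA or reaction carry-over would also fall on the scrambled group, where we would see it against untreated cells. Toxicity therefore gives us no good reason to expect a gap between the two long strands.

What separates them is binding. The thirty-copy strand grips several L-selectin molecules at once, so when one aptamer lets go, its neighbours hold it nearby to rebind. It should stay on through washing and injection much better than single aptamers do. With L-selectin occupied, cells tether and roll poorly in high endothelial venules, and fewer enter the nodes. We therefore expect clearly less human DNA in the thirty-copy group than in the scrambled group, which should resemble the untreated one.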